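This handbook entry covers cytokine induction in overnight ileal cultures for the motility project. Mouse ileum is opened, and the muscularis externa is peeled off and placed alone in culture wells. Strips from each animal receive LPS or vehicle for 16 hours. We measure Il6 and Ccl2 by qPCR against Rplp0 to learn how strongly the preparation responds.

Expression values from an explant reflect whichever cells reach the lysis tube. With full-thickness ileum, villi shed overnight can carry the response into the medium and must be collected as a separate sample. These wells contain only the muscle coat, which has no villi to lose, so harvest the strips directly.

1. Pair LPS and vehicle strips from the same region of each animal, so that regional and animal differences do not masquerade as induction.
2. Set the plate on ice and rinse each strip briefly in cold PBS. Cooling slows further changes in RNA.
3. Lift the strip into lysis buffer and homogenize it thoroughly, because muscle resists disruption. No villus pellet is needed.
4. Check RNA integrity and confirm that Rplp0 is stable with treatment, since a shifting reference biases every ratio.
5. Compute ΔCq as target Cq minus Rplp0 Cq, and fold change as 2^−(LPS ΔCq − vehicle ΔCq), which corrects for RNA input.
6. Summarize by mouse, because strips from one animal are not independent, and report the result as the response of the muscularis.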